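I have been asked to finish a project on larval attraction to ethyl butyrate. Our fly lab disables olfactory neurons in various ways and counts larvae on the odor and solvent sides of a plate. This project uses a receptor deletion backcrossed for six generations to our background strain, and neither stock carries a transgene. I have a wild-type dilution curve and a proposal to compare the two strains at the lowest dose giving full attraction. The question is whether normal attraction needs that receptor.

My first thought is whether a dose chosen from wild-type behavior is safe. It can fail when neurons are silenced with UAS-TNT, because the active strain can apparently lose attraction with no driver present, even after backcrossing. Inactive TNT would not reveal that. The evidence is narrow, but with those stocks I would pilot driverless active-TNT larvae, find a dose where they respond normally, and require silenced larvae to differ from both them and the inactive control.

These animals, though, carry no transgene. There is no TNT to leak and no TNT insertion to disturb anything. Driverless crosses would answer no question here, and I have no reason to move the dose. The proposed comparison of mutant and matched background stands.

I will do it in this order.

1. I will rear both strains on the same food and test them at the same age, fixing the proposed concentration before seeing any mutant scores.

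2. I will run about 20 plates of 50 larvae per strain, interleaving the strains within sessions and alternating the odor side.

3. I will count with the genotypes concealed and calculate (O − S)/(O + S), where O and S are the numbers in the odor and solvent zones. Each plate is one replicate.

4. I will compare the strains, allowing for session, and report the mutant-minus-background difference with its confidence interval.

5. I will make the ordinary checks for a mutant, looking at crawling and at attraction to an odor detected through other receptors. A second allele or a rescue would tie any deficit more firmly to the gene.

If the mutants are less attracted and those checks hold, I will conclude that the receptor is needed for normal attraction at this concentration. I will leave other concentrations open, since they may recruit other receptors.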